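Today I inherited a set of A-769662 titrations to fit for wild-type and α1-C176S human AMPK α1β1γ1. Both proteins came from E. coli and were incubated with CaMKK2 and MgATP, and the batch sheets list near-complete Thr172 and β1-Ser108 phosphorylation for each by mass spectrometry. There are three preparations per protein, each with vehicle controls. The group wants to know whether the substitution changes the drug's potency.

Both proteins went through CaMKK2 and reached the same occupancy at both sites. I would worry if they had been assayed untreated, when bacterial wild-type carries pSer108 and C176S can lack it, leaving the mutant's drug pocket less stable. Here that difference is absent, so the ordinary comparison is valid. I will normalise each titration to its vehicle control, fit EC50 and maximal activation for each preparation, and compare log EC50 values with confidence intervals. I can report any reproducible shift as an effect of the substitution.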